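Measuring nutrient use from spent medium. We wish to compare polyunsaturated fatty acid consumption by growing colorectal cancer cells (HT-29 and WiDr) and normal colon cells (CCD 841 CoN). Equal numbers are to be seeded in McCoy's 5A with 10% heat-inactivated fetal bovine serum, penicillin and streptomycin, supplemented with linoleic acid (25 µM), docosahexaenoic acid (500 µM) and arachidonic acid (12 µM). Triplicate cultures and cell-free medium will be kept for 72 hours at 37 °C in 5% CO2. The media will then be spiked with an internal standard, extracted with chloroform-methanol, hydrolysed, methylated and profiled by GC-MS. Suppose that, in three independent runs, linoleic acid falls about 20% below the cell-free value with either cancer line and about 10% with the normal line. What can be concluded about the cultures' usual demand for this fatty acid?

Suppose we reported that cancer cells need twice as much linoleic acid, and were wrong. Our cell-free medium accounts for spontaneous oxidation and losses to plastic, and our internal standard corrects recovery. Neither tells us whether the cells were healthy.

That takes us back to 500 µM docosahexaenoic acid (DHA). Ten percent serum supplies roughly 30 to 40 µM albumin, so we have more than ten fatty acids per albumin molecule, beyond its capacity to bind them tightly. DHA commonly inhibits or kills cultured colon cells at tens to low hundreds of micromolar, through lipid peroxidation and membrane stress. Over 72 hours at this dose, substantial arrest or death is likely, and the lines needn't be equally sensitive.

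Would that be enough to matter? Our difference is ten percentage points, or about 2.5 µM of the added linoleic acid, somewhat more counting serum lipids. A twofold difference in viable cell number over the incubation could explain it entirely. Dying cells also release lipids that our hydrolysis counts, and can promote oxidation that the cell-free control misses. Repeating the run would reproduce these biases.

Even surviving cells face twenty times more added DHA than linoleic acid, competing for uptake and esterification. We would therefore expect their linoleic acid handling to differ from normal even without much death.

We can conclude only that the cancer cultures showed greater net linoleic acid loss in this probably toxic medium. Their usual demand, including which cells need more, remains unknown. We should repeat with albumin-bound DHA at roughly 10 µM or less, or test linoleic acid alone, confirm that growth and viability match unsupplemented cultures, and divide the amount removed by viable cell number integrated over time.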